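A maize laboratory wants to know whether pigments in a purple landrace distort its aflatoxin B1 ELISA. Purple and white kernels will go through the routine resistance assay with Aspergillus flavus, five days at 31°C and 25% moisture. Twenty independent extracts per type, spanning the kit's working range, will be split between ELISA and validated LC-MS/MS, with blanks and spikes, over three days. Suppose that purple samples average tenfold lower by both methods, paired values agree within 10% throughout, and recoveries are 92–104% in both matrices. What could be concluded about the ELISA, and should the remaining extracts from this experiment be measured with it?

A tenfold lower ELISA reading in purple kernels could, taken alone, mean either less toxin or interference by pigment. In the usual competitive format, anything that raises the final color would be read as less aflatoxin. Here, though, LC-MS/MS finds the same difference in the same extracts, and it depends on neither antibody binding nor color development.

For that agreement to be misleading, both methods would have to be biased by nearly the same amount. Pigment might suppress ionization while also disturbing the ELISA, but matching errors across twenty independent extracts spanning the working range are implausible, and recoveries of 92–104% contradict them. Poor extraction from purple kernels could lower both results, since the methods share an extract. Spikes added before extraction would weigh against that too, and in any case it would not be a fault in how the ELISA measures the extract it receives.

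An apparent absence of interference could also arise if averaging concealed errors at low concentrations, or if one run happened to be favorable. The paired values agree within 10% throughout, however, and the comparison covers three days. Blanks address background signal, while agreement on toxin produced in the infected kernels shows that the performance extends beyond added standard. The remaining extracts come from the same kernel types, incubation and experiment, so the tested set represents them directly.

On those results, the pigments cause no practically important distortion of this ELISA under these extraction conditions and within the kit's working range. Any bias small enough to escape the comparison could not explain a tenfold difference. The purple extracts really do contain less aflatoxin B1, although this does not show that pigment is the reason they do. The laboratory should measure the remaining extracts with the ELISA under the same protocol, with no added cleanup or further LC-MS/MS confirmation.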